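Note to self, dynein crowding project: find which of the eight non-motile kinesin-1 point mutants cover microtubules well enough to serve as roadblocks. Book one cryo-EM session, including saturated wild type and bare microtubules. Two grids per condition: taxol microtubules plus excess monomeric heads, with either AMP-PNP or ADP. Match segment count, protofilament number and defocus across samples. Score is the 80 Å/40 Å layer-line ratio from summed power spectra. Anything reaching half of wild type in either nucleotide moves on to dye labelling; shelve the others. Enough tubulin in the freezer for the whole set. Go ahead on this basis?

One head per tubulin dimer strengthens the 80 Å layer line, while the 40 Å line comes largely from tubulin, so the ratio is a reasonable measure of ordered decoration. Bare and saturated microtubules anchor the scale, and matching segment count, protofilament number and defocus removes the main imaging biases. But is ordered decoration the same as coverage? A head strengthens that line only insofar as it sits in the same place on each dimer. Heads that are attached but frozen in varied positions put much of their signal into the diffuse background. A low ratio could therefore mean either few heads or many mobile ones, and a mobile head may still obstruct dynein.

These mutants were chosen because their mechanism is broken, and a defect that prevents stepping could also prevent rigid docking while sparing attachment. Saturated wild type and bare lattice would not expose that, since neither is a standard for a full but disordered coat. Accepting either nucleotide is no sure rescue, because the defect could affect both states. None of the eight need behave this way, but the rule risks shelving any that does.

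Book the session and label those that pass, but shelve nothing on the ratio alone. Co-sediment each low scorer with microtubules in the same buffer and nucleotides, subtracting a microtubule-free control. Label any that reaches half the saturated wild-type amount of heads per tubulin in either nucleotide, and shelve the rest.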